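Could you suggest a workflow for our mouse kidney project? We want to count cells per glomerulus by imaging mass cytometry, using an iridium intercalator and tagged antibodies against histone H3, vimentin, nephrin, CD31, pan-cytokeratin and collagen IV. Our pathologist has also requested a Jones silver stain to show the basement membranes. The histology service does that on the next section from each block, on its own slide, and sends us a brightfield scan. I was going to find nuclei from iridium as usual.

Your plan to use iridium is sound. Silver becomes a concern when silver nitrate is applied to a section already carrying the intercalator. The two can then form flakes that register in both channels and resemble nuclei. Your Jones stain is done on a separate slide, so the reagents never meet, and you can keep both stains.

I would proceed as follows.

1. Record the cutting order so that you can match each cytometry section to its neighbor's brightfield scan.
2. Once the antibody incubation ends, pass the cytometry slide through two washes of Tris-buffered saline.
3. Cover the tissue with intercalator for ten minutes, and follow with a single five-minute wash in that buffer.
4. Desalt with a short dip in doubly distilled water and leave the slide overnight at room temperature to dry.
5. Use the Jones scan to locate the cortex, and acquire your regions from the cytometry slide.
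6. Make a structural image from vimentin, nephrin, CD31, pan-cytokeratin and collagen IV. From each channel, subtract its 0.5th percentile, then divide by the difference between its 99.5th and 0.5th percentiles. Set negative values to zero and values above one to one. Average whichever channels have stained well.
7. Give the segmentation software this image and the iridium channel. As a routine check, view iridium over histone H3 and calculate their Pearson correlation using per-cell means. They should agree.
8. Draw each glomerular tuft with the help of nephrin and collagen IV, and count the nucleated cells inside. Report these as counts per glomerular cross-section, together with the tuft area.

Your pathologist can read the Jones slide in the normal way. Use it to match glomeruli and compare their architecture, but take cell boundaries from the cytometry images, because neighboring sections do not contain exactly the same cells.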